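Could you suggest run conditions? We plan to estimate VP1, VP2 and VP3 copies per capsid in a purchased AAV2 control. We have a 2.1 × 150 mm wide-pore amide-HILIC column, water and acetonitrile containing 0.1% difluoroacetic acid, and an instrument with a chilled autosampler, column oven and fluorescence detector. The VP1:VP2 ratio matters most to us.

Your detector sees all three proteins, so only arrival time says which is which. With just one axis of distinction, close neighbours get absorbed into each other's totals. In spectra of mouse lumbar spinal cord, for example, the peak labelled myo-inositol is probably largely glycine, which resonates almost on top of it.

Your close neighbours are VP1 and VP2. If you follow the custom of running intact proteins hot, they will overlap and you will undercount VP1. At 60 °C their ratio can halve, making VP2 seem the more plentiful, even though three peaks appear and replicates agree.

Set the column near 25 °C, because cooling pulls this pair apart. Load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. VP3 comes first, followed by VP1 and VP2. Once the last two are nearly baseline separated, divide each area by its protein's tryptophan count and normalise to 60. If they still overlap, report them jointly until you can check by intact mass spectrometry.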